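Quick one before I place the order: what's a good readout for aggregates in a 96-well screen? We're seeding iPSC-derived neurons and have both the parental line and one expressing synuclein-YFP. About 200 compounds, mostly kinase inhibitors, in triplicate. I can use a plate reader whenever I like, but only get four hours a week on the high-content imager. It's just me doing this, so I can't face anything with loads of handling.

I'd use the synuclein-YFP line, fix at the endpoint, and count YFP puncta on the imager. A plate reader can't readily distinguish aggregated from diffuse YFP, and this needs no antibody steps.

Your 600 wells plus controls come to about twelve plates if you avoid the edges. At 20x with four fields and two channels, allow roughly 15 to 20 minutes per plate, so two weekly sessions should cover it. Sealed, fixed plates keep in PBS in the dark at 4°C.

Start with compounds at 1 µM and fix around 14 days after seeding, using 4% PFA with Hoechst. Including 1% Triton removes soluble YFP if the background hides puncta. Report aggregate area per healthy nucleus, and flag wells with cell loss, since toxic kinase inhibitors will look like hits. Run one pilot plate of seeded and unseeded DMSO wells first to confirm the timing and signal window.

If the puncta are too weak or imager time falls through, an HTRF synuclein aggregation kit is the best plate reader option. It needs no washes, but costs more and can detect your input fibrils, so include a seed-only control.

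I'd order Hoechst, imaging plates and a pS129 antibody for confirming hits in the parental line. Don't rely on pS129 alone, because kinase inhibitors can reduce phosphorylation without reducing aggregation.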